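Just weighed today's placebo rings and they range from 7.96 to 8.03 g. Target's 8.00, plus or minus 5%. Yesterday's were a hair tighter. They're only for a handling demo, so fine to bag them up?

Yes, bag them up. Your limits are 7.60 to 8.40 g, and every ring is within 0.5% of target. A slightly wider spread than yesterday's is normal variation between batches.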